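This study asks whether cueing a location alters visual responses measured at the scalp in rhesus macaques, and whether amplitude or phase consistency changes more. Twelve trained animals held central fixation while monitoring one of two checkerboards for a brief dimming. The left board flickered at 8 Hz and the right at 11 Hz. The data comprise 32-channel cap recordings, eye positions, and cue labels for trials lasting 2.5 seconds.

The primary analysis will test the cueing difference at all electrodes. We will not select channels by response strength, because attention can act ipsilateral to a stimulus whose response peaks contralaterally. Even selection from pooled conditions presumes that the topography stays fixed. The human evidence for displacement is thin and may not transfer to macaques, so neither hemisphere will be favoured.

1. We will exclude the initial 0.5 seconds, then detrend and Fourier transform the remaining two seconds, which contain complete cycles of both frequencies.

2. For each electrode, tag, and condition, the single-trial complex coefficients F will yield evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|.

3. Each animal will contribute four attended-minus-unattended maps, one per board and measure.

4. Adjacency will follow the macaque cap's geometry and include links across the midline.

5. Paired t-values passing p < .05 will be summed over adjacent electrodes of like sign. In each of 2,000 permutations, we will randomly reverse the signs of animals' entire maps and retain the largest absolute cluster sum. The usual cutoff for observed absolute sums, the 95th percentile, will be raised to the 98.75th to correct for four tests.

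6. To compare measures, we will average within clusters, convert power to amplitude, and calculate (attended − unattended)/(attended + unattended). Each animal's electrodes will be defined from the other eleven to prevent inflation by selection.

Figures will show both conditions beside their difference. A difference resembling the response will be consistent with gain, whereas a displaced one will suggest altered topography. Because spontaneous alpha can be stronger ipsilateral to the attended side, we will check that effects peak narrowly at the tags relative to nearby bins. We will draw no conclusions about precise cluster borders or cortical generators.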